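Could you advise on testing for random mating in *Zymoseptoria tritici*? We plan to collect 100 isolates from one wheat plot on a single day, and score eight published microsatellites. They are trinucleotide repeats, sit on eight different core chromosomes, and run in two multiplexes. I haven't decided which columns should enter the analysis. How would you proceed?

Pooling sites or seasons can create spurious association, but one plot on one day spares you that.

A borrowed panel also raises the question of whether its entries are really separate, since two readings of one thing always tend to agree. In *Lecanosticta acicola*, MD11 falls within MD1 and MD6 overlaps MD10. Each pair travels together even under random mating, raising r̄d, so one member must go before clone correction.

That effect requires markers to be physically joined. Yours are on different chromosomes and assort independently at meiosis, so use all eight. Define multilocus genotypes, clone-correct, and run poppr's `ia` with 999 permutations on both the full and corrected data, reporting the corrected result as primary.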